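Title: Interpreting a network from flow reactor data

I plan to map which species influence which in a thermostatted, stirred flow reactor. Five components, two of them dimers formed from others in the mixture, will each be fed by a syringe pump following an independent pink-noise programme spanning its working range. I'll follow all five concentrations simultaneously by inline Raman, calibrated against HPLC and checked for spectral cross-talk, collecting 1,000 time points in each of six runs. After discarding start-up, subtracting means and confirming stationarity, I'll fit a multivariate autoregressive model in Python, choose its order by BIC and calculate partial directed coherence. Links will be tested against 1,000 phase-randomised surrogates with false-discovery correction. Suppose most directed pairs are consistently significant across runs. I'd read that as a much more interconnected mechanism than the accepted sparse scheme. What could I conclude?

A significant link here means that one concentration's past helps predict another within a linear model. We need to ask whether sparse chemistry could produce many such links.

Spectral cross-talk could, but it has been checked, and thermostatting and the stationarity check make shared drift unlikely. Pink noise gives each feed a long memory, but independent programmes should mainly raise the model order needed, without themselves connecting unrelated species.

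Now let's write down a dimerisation rate. It depends on a concentration squared, or on the product of two concentrations. A linear approximation works for small excursions around one operating point, but these feeds span their working ranges. Subtracting means doesn't remove that curvature, and a nonlinear process can be perfectly stationary. Because the model has no product terms, it can borrow whichever variables carry information about them. A dimer carries information about the product of its monomer concentrations, so it may help predict a species it never directly affects, although results differ between labs on whether a few nonlinear couplings produce many such false links. BIC only chooses how many lags this inadequate model gets. Sampling can add to the trouble, since influence passing through an intermediate between two spectra can look direct.

Do the surrogates protect us? Randomising each channel's phases independently destroys all coupling, so beating those surrogates doesn't show that there is more coupling than the accepted scheme would generate. False-discovery correction can't repair that comparison, and a systematic modelling error would recur in all six runs.

We could therefore conclude that the concentrations are reproducibly predictive of one another, but I am fairly sure that reading this as a dense mechanism carries a serious risk of false links. I would add one check, which is to simulate the accepted sparse scheme with mass-action kinetics, your actual pump programmes, sampling interval and measurement noise, then run the identical analysis. If that also gives a dense network, density is no evidence against the scheme. Only links clearly stronger than their simulated counterparts would become candidates for new chemistry.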